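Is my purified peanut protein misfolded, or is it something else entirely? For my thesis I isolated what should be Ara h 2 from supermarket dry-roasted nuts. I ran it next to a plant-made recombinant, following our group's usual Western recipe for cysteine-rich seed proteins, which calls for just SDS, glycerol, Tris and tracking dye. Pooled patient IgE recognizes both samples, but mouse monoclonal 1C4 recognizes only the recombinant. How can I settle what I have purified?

Add DTT to your sample and probe with 1C4 again. This antibody can be completely blind to Ara h 2 from roasted nuts until the protein is reduced. Folded recombinant has no such requirement, which is why a healthy control can sit beside a false negative. Leaving disulfides intact sounds protective, but it is the wrong default for this pair, even if the antibody works in ELISA.

Your 4× stock should contain 300 mM DTT, 200 mM Tris (pH 6.8), 4% SDS, 40% glycerol and a trace of bromophenol blue. Dilute it fourfold with sample, incubate at 95 °C for ten minutes, and apply 2 µg to each lane. Include your present preparation at the far end, so that diffusing DTT does not reach it.

Two isoform bands close to 16–18 kDa in the treated lane support your identification, even if the other lane remains bare. Your IgE result already points toward a monoclonal recognition problem, so do not diagnose misfolding yet. Evidence here is limited to 1C4 and roasted material, so compare both buffers afresh if you change antibody or source.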